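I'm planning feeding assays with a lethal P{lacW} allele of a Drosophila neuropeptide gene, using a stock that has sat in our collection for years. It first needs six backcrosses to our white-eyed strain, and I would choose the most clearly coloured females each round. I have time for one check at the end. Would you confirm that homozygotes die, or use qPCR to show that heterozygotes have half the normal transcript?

Spend that time on a junction PCR, and change the selection too. A mini-white stock can carry a second insertion that separates during backcrossing and gives darker eyes. Your clearest females could therefore lack the allele. Both insertion lines can be homozygous lethal, so dead homozygotes would prove little.

Demanding half the transcript is also unsafe. In the one stock where this problem is known, true heterozygous females are only about a quarter down, and yours could be similarly modest. The wrong line can even exceed wild type, for reasons that are unknown.

Compare daughters of the same age and maintain every shade separately through all six crosses. Test single flies using a primer in P{lacW} and another in the adjacent neuropeptide gene sequence. Include a transposon-internal reaction and a genomic control, and run your old stock and the recipient strain alongside. Measure mRNA later to describe the allele.

Make no assumption that the paler line is right. Take the junction-positive line into the feeding assays, with its wild-type siblings as controls.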